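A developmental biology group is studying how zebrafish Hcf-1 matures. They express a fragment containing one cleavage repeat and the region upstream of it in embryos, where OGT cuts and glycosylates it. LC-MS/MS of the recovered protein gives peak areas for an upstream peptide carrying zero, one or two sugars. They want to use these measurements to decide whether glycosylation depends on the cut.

Prevent cleavage by disrupting docking, and confirm with a repeat deletion. The reason follows from how the peaks arise.

Let S(i) be the signal of the peptide carrying i sugars. Its share is f(i) = S(i) / [S(0) + S(1) + S(2)]. Normalizing cancels protein recovery, but f still depends on both cleavage and OGT's access to the peptide.

To isolate cleavage, access must stay constant. Substituting the cleavage-site glutamate can change both: in human HCF-1 it tightens binding and probably traps OGT on the repeat. A lower f(2) then cannot be assigned to lost cleavage.

Removing docking creates no trap. Align the repeats, change the threonines matching human positions 17, 19, 21 and 22 to alanine, and retain the glutamate. Access should survive if the upstream region binds OGT alone. Test that in zebrafish, verify loss of cleavage, and compare binding with UDP-GlcNAc present, since trapping here is only a possibility.

It follows that similar replicate distributions for docking mutant, deletion, and separately analyzed precursor and product imply little effect of cleavage. A shift in both mutants could reflect either cleavage or recruitment.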